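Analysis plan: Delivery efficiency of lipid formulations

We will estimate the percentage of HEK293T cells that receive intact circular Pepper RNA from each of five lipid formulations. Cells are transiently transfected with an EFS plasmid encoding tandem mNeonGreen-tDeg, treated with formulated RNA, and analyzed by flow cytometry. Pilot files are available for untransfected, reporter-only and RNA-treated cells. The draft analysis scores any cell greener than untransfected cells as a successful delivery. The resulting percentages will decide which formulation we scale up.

The reporter is driven by EFS in a transient transfection, where synthesis can apparently exceed the cells' capacity to degrade it. Cells may therefore glow without receiving any RNA, and the draft gate would count them as deliveries. Raising the gate would instead miss real deliveries, because EFS leaves only about a twofold separation.

We will first inspect the reporter-only pilot files for this background. We will then compare UbC and miniCMV reporters with EFS, each with and without a fixed supply of Pepper. Activation will be mean fluorescence with Pepper divided by mean fluorescence without it, with no autofluorescence subtraction. We will select the highest ratio that also gives nearly dark controls and usable signal. UbC is the likely choice, at around tenfold, but support for that expectation is narrow, so we will check it at our own harvest time.

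Only then will we compare formulations. Among cells carrying a cotransfection marker, we will report the percentage above the 99th percentile of matched reporter-only cells, as an estimate of detectable delivery.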